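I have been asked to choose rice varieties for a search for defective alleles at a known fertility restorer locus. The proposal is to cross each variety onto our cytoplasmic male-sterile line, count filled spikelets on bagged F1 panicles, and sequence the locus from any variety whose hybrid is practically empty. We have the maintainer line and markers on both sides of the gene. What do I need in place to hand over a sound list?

Before anything goes for sequencing, I should pollinate each empty F1 with the maintainer and look at the next generation. My reason comes from wheat. With kotschyi cytoplasm and the Pavon 1RS.1BL tester under glass, some parents produce nearly barren F1s, yet backcross plants with an unchanged dose of the restorer chromosome set the normal amount for one copy. Our rice might do nothing of the kind, but if it does, I could spend months seeking a defect in a functional gene.

I will use the flanking markers to keep offspring with one copy of the variety's segment. Then I will bag them beside the sterile line, a known restorer heterozygote and a normal-cytoplasm control.

If the panicles fill, that material can restore in that background. I still could not call its allele strong, or promise fertility with another female without growing that hybrid. If they stay empty, I will backcross again and try a second sterile line. Only varieties that keep failing will go on my list of candidates for defective alleles.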